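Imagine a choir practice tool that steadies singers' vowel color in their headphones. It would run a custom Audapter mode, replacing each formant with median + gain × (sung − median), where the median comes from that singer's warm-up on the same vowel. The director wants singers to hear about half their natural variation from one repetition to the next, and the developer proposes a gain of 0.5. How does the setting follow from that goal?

Each sung vowel lies a distance D = sqrt(c1² + c2²) from its median, where c = 1200 × log2(F / median). The goal is therefore R = mean heard D / mean sung D = 0.5. On paper, gain 0 gives R = 0. With speech, it gives about 0.5 at mid-vowel, perhaps through tracking and filtering errors, although magnification is accurate on average. So calculate each singer's R from microphone and headphone recordings at gain 0. If singing also leaves about half, try a gain near 0 first, and adopt it once recordings confirm the ratio.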